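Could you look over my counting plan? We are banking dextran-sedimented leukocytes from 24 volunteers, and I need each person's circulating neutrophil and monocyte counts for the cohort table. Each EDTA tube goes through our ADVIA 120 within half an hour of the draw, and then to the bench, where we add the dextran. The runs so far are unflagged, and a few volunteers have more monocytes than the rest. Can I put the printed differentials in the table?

Yes, use them as printed. The ADVIA differential becomes unreliable when cells have already been through dextran sedimentation or density centrifugation. Isolation makes neutrophils release myeloperoxidase, the enzyme the instrument uses to classify them, and some end up counted as monocytes. Your tubes reach the analyser fresh and before any dextran is added, so that cause is absent. Whole blood is also the right material for describing what circulates in a volunteer.

Keep running your daily controls, mix each tube properly and review any flagged sample under your normal laboratory rules. Report the total leukocyte count with the absolute neutrophil and monocyte counts. If you have exported only percentages, multiply the total by each percentage and divide by 100. Treat the higher monocyte values as you would in any routine blood count, by comparing them with your reference interval.

State in the table legend that the measurements were made on fresh EDTA whole blood. You do not need to add cytospins or flow cytometry to produce this table.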